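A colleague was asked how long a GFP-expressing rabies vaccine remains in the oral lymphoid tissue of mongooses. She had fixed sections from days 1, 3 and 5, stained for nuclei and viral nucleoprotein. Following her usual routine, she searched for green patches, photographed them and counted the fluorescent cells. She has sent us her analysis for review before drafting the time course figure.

Counting green cells assumes that the reporter stays visible throughout infection. In fox tonsils it matches nucleoprotein on day 1, but from day 2 some nucleoprotein-rich cells show no GFP, which can mimic clearance. That evidence is limited, and mongooses need their own check.

She should search the sections again by nucleoprotein, count cells with cytoplasmic staining above negative controls, and only then score GFP. If the share lacking GFP grows over time, her original counts exaggerate the decline. She should then report nucleoprotein counts, with GFP as a secondary attribute.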